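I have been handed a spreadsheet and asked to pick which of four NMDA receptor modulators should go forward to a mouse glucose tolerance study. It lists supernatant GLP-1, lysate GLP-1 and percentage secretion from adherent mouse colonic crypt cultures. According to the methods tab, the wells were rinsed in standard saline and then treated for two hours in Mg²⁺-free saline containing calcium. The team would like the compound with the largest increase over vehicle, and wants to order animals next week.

Each of these percentages comes from collecting the liquid, lysing whatever is still stuck to the well, and calculating 100 × supernatant / (supernatant + lysate) from hormone amounts. That assumes the cells stayed put. Magnesium was presumably omitted to unblock the receptors, but established crypts can come off quickly without it. Calcium is probably a poor substitute at their integrins.

If a well releases 5 units and retains 95, I get 5%. If half that lysate is lost, I get about 9.5%. My winner could simply be the compound whose wells shed most, and dividing by vehicle cannot repair uneven loss.

I will first compare lysate and total hormone across wells, look for photographs, and ask whether the supernatants were spun. I will distrust any rise that comes with missing crypts or a lower total. The detachment warning is unquantified and comes from one laboratory, so I cannot assume these plates failed. Without evidence of attachment, though, I need a repeat before ranking anything.

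For that, all washes will contain 1.2 mM Mg²⁺. Spare wells will go through the full handling and two-hour incubation at 1.2, 0.6, 0.3 and 0.1 mM. I will count crypts in identical fields before and after, and measure LDH leakage, basal secretion and the forskolin/IBMX response. The lowest concentration that behaves like 1.2 mM becomes the treatment buffer. If no reduction passes, I will keep 1.2 mM and try modest KCl depolarization with matched controls, since KCl itself releases hormone.

Then I will retest each compound alone and with NMDA plus glycine, piloting 10 and 300 µM glycine. I will check attachment again, spin the supernatants, and rank only results with preserved crypts and total hormone. Inactive compounds will be marked unresolved, because residual magnesium block could hide their effects. The animal order should wait for that ranking.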